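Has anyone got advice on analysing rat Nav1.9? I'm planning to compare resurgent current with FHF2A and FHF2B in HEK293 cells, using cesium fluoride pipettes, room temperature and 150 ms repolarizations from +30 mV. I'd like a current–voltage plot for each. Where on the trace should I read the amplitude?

A sweep that long can collect current from several processes, and a reading that lumps them together overstates whichever you name it after. Surface chemists meet this when total sulfur exaggerates thiol attached to a coating, because some is attached to the underlying gold.

Your unwanted share may be a slow, nondecaying current, probably window current, which human Nav1.9 produces without any FHF. If rat behaves similarly, FHF2B could falsely appear to support resurgence.

Read early, because the human channel's FHF-mediated resurgence peaks near 2 ms. Check the rat timing by looking for a hump that normalized FHF2B traces lack. Take the leak-subtracted maximum between the control tail (try 4 ms) and the slow rise, relative to peak transient current. Plot the late current separately, and don't use it as your baseline.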